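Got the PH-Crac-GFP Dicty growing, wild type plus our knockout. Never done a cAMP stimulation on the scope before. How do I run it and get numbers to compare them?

Develop both strains side by side. Wash into development buffer at 2 × 10^7 cells/mL, shake for an hour at 22°C, then pulse with 50 to 100 nM cAMP every six minutes for four hours. Treat with 2 to 5 mM caffeine for 20 minutes to quiet spontaneous signaling, wash, and settle sparsely in chambered coverglass.

Image every one to two seconds. After five frames, add 50 µL of 5 µM cAMP to 200 µL and record for a minute. Expect recruitment peaking at five to ten seconds and fading by thirty.

Measure background-subtracted cytosolic intensity relative to baseline. Compare peak drop, peak time and recovery in about 30 similarly bright cells per strain on three days, using days as replicates. If the knockout responds weakly, check cAR1 expression for delayed development.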